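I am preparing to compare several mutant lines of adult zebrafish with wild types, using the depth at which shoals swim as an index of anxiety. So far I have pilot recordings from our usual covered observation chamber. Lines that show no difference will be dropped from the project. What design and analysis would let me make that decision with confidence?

Drop nothing on chamber data alone. Enclosure can abolish strong bottom-dwelling, possibly by removing the exposure that a mutant overreacts to, and can bring out surface-dwelling in other lines. Wild types may hardly shift, so neither normal controls nor narrow intervals exclude masking.

1. Test every line both uncovered in the middle of the room and enclosed by black panels with steady overhead lighting. Keep the tank, water depth and, where possible, brightness the same.
2. Let each shoal of ten settle for five minutes, then film from the side for ten. Use fresh shoals or counterbalance the order.
3. Average each shoal's occupancy of the top, middle and bottom thirds.
4. Calculate D = mutant mean − wild-type mean in each setting, then test D(exposed) − D(enclosed). Shoals are the replicates, and pilot variance sets their number.

Call a line negative only if its intervals exclude a meaningful effect in both settings, and name those settings. The supporting evidence is limited to one gene family in one laboratory, so cross-check with a single-fish novel tank test.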